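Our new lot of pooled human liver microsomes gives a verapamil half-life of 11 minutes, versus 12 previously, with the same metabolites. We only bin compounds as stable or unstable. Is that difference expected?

Yes, that is entirely expected. A change from 12 to 11 minutes is about 8%, which is within ordinary run-to-run variation even with a single lot, and pooled lots often differ by more. Verapamil is still clearly unstable and gives the same metabolites, so I would accept the lot and keep your current cutoff.

To finish the changeover, I would do just the following:

1. Record the lot number and this result alongside your previous control values. If you have no acceptance range yet, the historical mean plus or minus two to three standard deviations is a reasonable choice.
2. Keep the protein concentration and other conditions the same, and carry on running verapamil and your usual control without NADPH.
3. Repeat any compound that lands within about 20 to 30% of your cutoff if the call matters, since those can switch bins on any day with either lot.

Verapamil mainly reports on CYP3A activity, so if your compounds depend heavily on another enzyme, such as CYP2D6 or CYP2C9, glance at that activity on the two certificates of analysis. For a stable or unstable screen, there is no need for a full bridging study, a correction factor or retesting of earlier compounds.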